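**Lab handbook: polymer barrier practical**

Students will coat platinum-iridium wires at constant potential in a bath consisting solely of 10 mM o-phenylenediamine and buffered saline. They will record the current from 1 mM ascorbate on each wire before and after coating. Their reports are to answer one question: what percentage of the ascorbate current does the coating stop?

A hasty report might equate good blocking with a good glucose sensor. With entrapped glucose oxidase, 10 mM monomer gives about 50-fold less sensitivity than 300 mM despite similar blocking, although labs differ and sensor builders should compare both. These wires carry no enzyme, so blocking is the right measure.

1. Use the same potential and stirring for both readings, so they are comparable.
2. Subtract buffer baselines to isolate the ascorbate current.
3. Calculate 100 × (1 − coated current/bare current), which answers the question directly. Report that percentage and keep the 10 mM bath.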